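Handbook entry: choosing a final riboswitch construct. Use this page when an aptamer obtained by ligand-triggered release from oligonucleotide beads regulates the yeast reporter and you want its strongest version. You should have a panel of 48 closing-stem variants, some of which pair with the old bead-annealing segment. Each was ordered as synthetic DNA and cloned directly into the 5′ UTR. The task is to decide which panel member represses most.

Most people would assay every variant and keep the top performer, and that is correct here. Strong switches can go missing when candidates must hybridise to a capture oligonucleotide to survive, since folds that conceal the docking segment are lost. That is the reason for adding a column arm during discovery. These variants went straight from synthesis into plasmids, so none faced that filter.

1. Verify all 48 inserts by sequencing, so that each measurement belongs to a known design.
2. Grow replicate transformants with and without ligand, including a reporter lacking the aptamer to expose general effects of the compound.
3. Divide reporter signal by the constitutive fluorophore, which corrects for differences in overall expression.
4. Divide the untreated value by the treated value and rank the variants. Inspect untreated brightness too, because a very stable stem can suppress translation on its own.
5. Retransform the leaders and measure dose response and specificity, to exclude host mutations and responses to related compounds.
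6. Keep the best confirmed variant. Its ability to anneal to beads has no bearing on the choice.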